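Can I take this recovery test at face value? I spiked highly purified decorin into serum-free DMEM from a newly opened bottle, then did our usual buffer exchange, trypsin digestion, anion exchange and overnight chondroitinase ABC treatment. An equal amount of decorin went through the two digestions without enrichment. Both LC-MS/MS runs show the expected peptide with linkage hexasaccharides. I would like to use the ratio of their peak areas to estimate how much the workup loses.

The DMEM came straight from the bottle and never touched cells, so your ratio is a reasonable estimate. In medium that cells have conditioned, released nucleic acids are enriched alongside the glycosaminoglycans and can hold back chondroitinase ABC. Signal then shifts into octasaccharide remnants, and counting only hexasaccharides would confuse incomplete digestion with physical loss. Fresh DMEM and purified decorin bring no such load, so this test needs neither nuclease treatment nor an expanded search.

Extract the peptide with the 993.2809 Da remnant and its sulfated forms, spaced by 79.9568 Da. Sum the same glycoforms, charge states and adducts in each run, including ions that have lost sulfate. Correct for any difference in the fraction injected, divide the enriched total by the unenriched total, and multiply by 100.

Call the result apparent recovery, because the unenriched digest contains more peptides that could suppress ionization. Make sure both measurements lie within the linear range, and repeat the preparation to estimate its variability. State in your report that the value was measured in fresh medium.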